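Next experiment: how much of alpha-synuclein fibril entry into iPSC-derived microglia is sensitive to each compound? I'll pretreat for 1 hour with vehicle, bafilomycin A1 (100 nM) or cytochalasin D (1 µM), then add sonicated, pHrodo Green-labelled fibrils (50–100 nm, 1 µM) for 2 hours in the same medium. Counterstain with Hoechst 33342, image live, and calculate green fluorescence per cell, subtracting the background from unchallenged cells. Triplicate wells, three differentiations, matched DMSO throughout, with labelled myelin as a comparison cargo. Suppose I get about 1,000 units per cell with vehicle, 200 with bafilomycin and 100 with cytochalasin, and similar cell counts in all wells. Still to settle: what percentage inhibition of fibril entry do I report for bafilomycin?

Let's ride along with a fibril. In the medium, at about pH 7.4, its pHrodo label is dim. In a vehicle well, it binds a microglial cell, is taken inside within minutes, and over the next hour or so moves into compartments at roughly pH 4.5 to 5.5. Only as they acidify does it become bright. What we measure is therefore the amount inside multiplied by the brightness at that pH.

Now we send it into a bafilomycin well. The cell's vacuolar proton pumps have already been inhibited for an hour, and its endosomes and lysosomes have drifted towards neutral. The drug stays for both hours of uptake, so they cannot recover. Our fibril may enter perfectly well and still remain dim when we image it.

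Is that effect large enough? We would need a fivefold loss of brightness to turn 1,000 into 200 with no change in entry. That is well within what this dye can do between lysosomal and near-neutral pH, and 100 nM bafilomycin should largely abolish acidification. The drug may also reduce uptake by disturbing receptor recycling, but we cannot separate the two effects here. Blank subtraction and similar cell counts do not help, and pHrodo-labelled myelin would dim for the same reason.

Cytochalasin acts on actin and leaves the pumps working, so its 90% reduction is much more credible as reduced uptake, although slower delivery to lysosomes could contribute.

We therefore cannot report any percentage inhibition of entry for bafilomycin from these data. We can report an 80% reduction in pHrodo signal, probably due largely to lost acidification. To measure entry, we should repeat with a pH-insensitive label such as Alexa Fluor 488, quench surface fluorescence with trypan blue, and include a 4 °C binding control.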